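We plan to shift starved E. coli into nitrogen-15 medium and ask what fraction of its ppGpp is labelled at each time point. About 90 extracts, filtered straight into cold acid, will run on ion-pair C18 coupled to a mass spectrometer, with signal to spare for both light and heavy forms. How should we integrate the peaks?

Turnover during harvest is the obvious concern, but your rapid quench deals with it.

You will be passing many crude samples through one column, where retained material can build up and distort later peaks. On these columns ppGpp can split into sharp and flat components after 30–50 injections, probably because of accumulated metals. Integrating only the sharp part then understates the amount.

For that to mislead you, though, your answer would have to depend on the amount. You want a ratio between isotopic forms of one molecule in one injection. They have the same phosphate groups and travel together, so any splitting removes the same share of each.

Integrate in the ordinary way. Use one retention window for all isotopic forms, correct for natural isotope abundance, and divide the labelled area by the total. Your usual column care will do.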